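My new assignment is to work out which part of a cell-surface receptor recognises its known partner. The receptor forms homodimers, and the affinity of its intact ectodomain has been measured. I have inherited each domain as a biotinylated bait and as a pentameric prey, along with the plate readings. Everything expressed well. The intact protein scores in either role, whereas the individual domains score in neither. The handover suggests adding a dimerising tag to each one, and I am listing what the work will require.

What I need first is surface plasmon resonance (SPR) on every existing domain. If I saved that instrument for confirming hits, I could throw away the right fragment, since a domain can be blank in both plate orientations and still have roughly intact affinity on a chip. The cloning can wait.

Why might the assays disagree? An excised domain may have lost its dimer, which a pentamer tag need not rebuild. Close packing on the chip might allow pairing, and SPR also reads binding without washes. These explanations are unproven and the evidence is narrow, so only running my fragments will tell me whether it helps here.

I will work in this order.

1. I will load a streptavidin chip with about 150 response units of tag-only reference. Each biotinylated construct, including the intact ectodomain, gets reference capture × construct mass / reference mass.
2. I will gel-filter the partner immediately beforehand and use monomer if possible, since aggregates make binding look tighter.
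3. I will cover about 0.1 to 10 times the intact KD, flowing at 20 µl/min for plateaus and 100 µl/min for rates.
4. I will fit reference-subtracted plateaus against partner concentration C using R = Rmax × C / (KD + C), then compare KD and off-rate with the intact protein in the same orientation.
5. I will divide fitted Rmax by its expected value, captured response × partner mass / fragment mass. A small ratio with an ordinary KD suggests a partly active surface.
6. I will rerun nonbinders at greater density, raising the reference to match.
7. I will require superimposable duplicates after regeneration and agreement between independent preparations.

Specific, saturating binding near the intact affinity would identify the main site despite the plate, without proving that the dimer is dispensable. Should everything stay negative, I will examine folding and oligomeric state before making neighbouring pairs and dimerised versions. For now, my report can say only that the plate assay detected no binding.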